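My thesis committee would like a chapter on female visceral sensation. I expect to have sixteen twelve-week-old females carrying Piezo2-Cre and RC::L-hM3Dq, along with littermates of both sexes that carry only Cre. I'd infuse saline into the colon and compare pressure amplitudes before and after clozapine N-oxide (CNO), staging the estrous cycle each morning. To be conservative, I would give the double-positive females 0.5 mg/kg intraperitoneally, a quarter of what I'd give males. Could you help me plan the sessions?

Take the sixteen double-positive females off the dosing schedule and build the chapter on their Cre-only littermates. In young adults of this cross, the 1–3 mg/kg that males tolerate kills females. Your reduced dose is still some fifty times the level, around 0.01 mg/kg, above which they develop labored breathing that persists for hours. It happens throughout the estrous cycle, so staging offers no protection. A spinal injection of CNO also brings it on, and you should not substitute a standard dose of another hM3Dq agonist.

The way forward is to supply the hM3Dq receptor through the colon itself.

First, recheck genotypes so that every enrolled mouse has Piezo2-Cre and lacks the hM3Dq allele. Enroll males too, as your positive controls.

Second, add 5 µL of retrograde AAV-hSyn-DIO-hM3Dq-mCherry (Addgene 44361-AAVrg) to 20 µL of saline. Place four injections in the colon's muscular wall, spread over a 1 cm stretch located 3 cm from the anus.

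Third, wait two months. At each session, take a baseline saline-infusion recording, administer 2 mg/kg CNO intraperitoneally, and repeat the recording while you watch the animal breathe. Females prepared this way do not develop the labored breathing.

Fourth, examine the dorsal root ganglia after euthanasia. You want mCherry at T13–L2 and L6, and no label at L4. Take particular care over the females, because missing expression would look like a missing response.

Fifth, analyze both sexes together and test the sex-by-treatment interaction on pressure amplitude.

Tell your committee now that this method raises colonic sensitivity in males without a detectable rise in females. Whether females have a modest response is still open. Stimulating channelrhodopsin-expressing Piezo2 cells with a 470 nm fiber over the thoracolumbar ganglia is also workable, but it isn't colon-specific and likewise fails to sensitize females detectably. Book the viral surgeries, and frame the chapter as a comparison between the sexes.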